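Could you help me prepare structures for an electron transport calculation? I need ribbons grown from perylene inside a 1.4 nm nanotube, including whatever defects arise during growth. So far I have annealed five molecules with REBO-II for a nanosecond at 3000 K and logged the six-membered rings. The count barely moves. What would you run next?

Run eight anneals with the C–H attraction exponent spaced evenly from 1.50 to 1.57 Å⁻¹, replacing the default 1.4344. Expect the best near 1.54, where a 3.8 eV bond releases enough hydrogen for fusion. Resist choosing the fastest hydrogen loss, because uncapped edges tend to roll up and close. Let freed atoms reattach.

For transport, take a structure that combines plentiful hexagons with about 0.3 bound hydrogens per carbon and atoms averaging within roughly 0.8 Å of their best-fit plane. Few settings may qualify. Packing sensitivity is untested, so repeat from fresh arrangements.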